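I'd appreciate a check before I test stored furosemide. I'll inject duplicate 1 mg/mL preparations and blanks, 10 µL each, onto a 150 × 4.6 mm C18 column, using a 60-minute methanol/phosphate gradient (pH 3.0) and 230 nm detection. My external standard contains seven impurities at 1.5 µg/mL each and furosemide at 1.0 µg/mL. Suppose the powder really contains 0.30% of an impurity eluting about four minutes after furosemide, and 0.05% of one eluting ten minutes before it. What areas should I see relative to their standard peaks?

The main difference between your sample and standard is the furosemide load, which is 10 µg versus 10 ng. Any interference from that peak would affect only the sample, so it would not cancel. However, 10 µg is modest for this column, and the tail would have to persist for four minutes to disturb the later impurity. That is unlikely on a healthy column, and the peak ten minutes earlier is safer still.

Light exposure would not cancel either, because the sample contains far more furosemide from which to form degradants. Fresh solutions in amber glass should keep that negligible. Differences in absorptivity at 230 nm do cancel, provided each impurity is compared with its own standard in the same diluent.

At 1 mg/mL, 0.30% corresponds to 3.0 µg/mL and 0.05% to 0.5 µg/mL. Against their respective 1.5 µg/mL standards, you should therefore see about twice the area for the later impurity and about one third for the earlier one, with somewhat more integration scatter on the smaller peak.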